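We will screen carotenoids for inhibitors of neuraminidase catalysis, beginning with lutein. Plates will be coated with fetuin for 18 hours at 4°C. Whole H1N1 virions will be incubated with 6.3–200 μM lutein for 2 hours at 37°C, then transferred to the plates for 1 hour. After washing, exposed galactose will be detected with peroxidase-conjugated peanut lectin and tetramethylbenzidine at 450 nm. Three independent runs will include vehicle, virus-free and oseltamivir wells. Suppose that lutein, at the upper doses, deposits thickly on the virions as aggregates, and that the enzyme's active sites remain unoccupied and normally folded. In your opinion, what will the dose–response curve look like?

The lectin signal reports how much galactose the virions uncover on immobilised fetuin. Reading it as catalytic activity assumes that treated and vehicle virions reach that substrate equally well. Here they differ in more than their active sites, because the treated particles carry a thick deposit of lutein.

Fetuin is a bulky glycoprotein fixed to plastic, so a virion must come into close contact for neuraminidase to work. The enzyme projects only roughly 10–15 nm from the envelope, and aggregates of comparable or greater size could keep it off the surface, hinder haemagglutinin attachment and clump the particles. Sparse deposits might matter little, but a thick coat should obstruct a large share of contacts. This error does not cancel: vehicle virions are uncoated, virus-free wells only define background, and oseltamivir merely confirms that the signal depends on neuraminidase.

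Lutein also absorbs near 450 nm, so residue could raise the reading. Washing should leave little compared with the developed peroxidase signal, however, and lutein wells without virus would reveal it. It is unlikely to offset the obstruction.

The curve should therefore stay near the vehicle level at low doses and fall at the upper doses, perhaps steeply once aggregation begins and possibly to an incomplete plateau. It will resemble inhibition and may yield an apparent IC50, although the catalytic sites are unaffected. Hits should be retested with a small soluble substrate such as MUNANA, correcting for lutein's optical interference with a 4-methylumbelliferone standard, and with a little nonionic detergent. Largely preserved small-substrate cleavage alongside reduced fetuin cleavage would indicate steric obstruction.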